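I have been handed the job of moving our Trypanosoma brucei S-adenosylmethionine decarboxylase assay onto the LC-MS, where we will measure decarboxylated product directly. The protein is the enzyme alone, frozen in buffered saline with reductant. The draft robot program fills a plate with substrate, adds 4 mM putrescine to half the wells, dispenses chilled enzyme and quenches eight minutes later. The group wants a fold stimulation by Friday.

A number from that program would probably be too low, however well the wells agreed. Putrescine seems to activate this enzyme slowly even at millimolar levels, and changing the detector cannot fix that. If the half-time were 25 minutes, purely as an illustration, eight minutes would capture only about a tenth of the full increase.

So I need substrate to go in last. I will dispense about 25 µM enzyme, add 4 mM putrescine or matching buffer, seal against evaporation and hold the whole plate at 37°C for two hours. Basal activity reportedly survives that unchanged. The robot can then add a little warm substrate, with putrescine included for the treated wells, and quench with acid within the linear range. I will convert peak areas to product, subtract blanks and divide treated rates by control rates.

I have no measured half-time to rely on, so my first plate will compare waits of 0, 30, 60, 120 and 180 minutes. I want to see the treated wells plateau and the controls stay flat, because fading controls would exaggerate my answer.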